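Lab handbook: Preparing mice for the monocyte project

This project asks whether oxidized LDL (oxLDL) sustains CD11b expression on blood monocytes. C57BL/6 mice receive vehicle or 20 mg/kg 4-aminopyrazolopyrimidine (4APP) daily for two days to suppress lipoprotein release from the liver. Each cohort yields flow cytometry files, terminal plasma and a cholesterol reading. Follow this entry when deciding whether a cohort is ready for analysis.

1. Add EDTA and antioxidants at collection, because LDL oxidizes in the tube.
2. Record cholesterol solely as evidence of drug action. Half as much LDL, oxidized nearly twice as heavily, leaves oxLDL essentially unchanged.
3. Blot equal plasma volumes with E06 (for oxidized phospholipids) and anti-apoB (for particles), beside native and oxidized standards. **Pass the cohort only if oxLDL per mL drops beyond assay error and vehicle variability.** Log E06/apoB separately, because it can rise without any change in exposure.
4. Measure 8-isoprostane in gel-filtered LDL at equal protein for an independent estimate. As fractions of vehicle, total oxLDL ≈ LDL level × oxidation per unit.
5. If the cohort fails, repeat with Nox2-deficient mice included, since they generate less oxLDL. Each genotype needs vehicle controls, because the deficiency has its own effects.
6. Establish specificity by restoring oxidized or native LDL at equal apoB. Only oxLDL should rescue. Check native stocks, which oxidize during storage.
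7. Revalidate for any new strain, schedule or drug, because this guidance rests on sparse, short-term evidence.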